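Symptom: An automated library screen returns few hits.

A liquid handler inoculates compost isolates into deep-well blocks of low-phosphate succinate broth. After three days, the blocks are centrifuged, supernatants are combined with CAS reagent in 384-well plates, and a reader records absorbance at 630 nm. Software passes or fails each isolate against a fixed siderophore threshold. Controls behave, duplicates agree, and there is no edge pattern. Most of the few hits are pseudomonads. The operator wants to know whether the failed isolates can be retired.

**Likely cause:** Every well received the same carbon source. Succinate suits many pseudomonads but can leave some excellent producers nearly silent, and duplicates merely repeat that result. Glucose hides certain other strains, so replacing one broth with another can just change which isolates are missed. Reduced phosphate may compound the loss, lowering titers by as much as about two-thirds.

**Remedy:** Repeat the run with each isolate on at least two substrates.

1. Pellet the rich-medium starter blocks and wash three times with saline.
2. Stamp the library into sister blocks of M9-type medium with no iron added. Supply succinate in one and 20 mM glucose in another. Add a 5 mM benzoate block if capacity allows.
3. Run several isolates at both about 70 mM and 7 mM phosphate. Log biomass and final pH, because less phosphate also means less buffering. Use the higher level if it improves yield.
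4. Schedule withdrawals for days 3, 5 and 9 to catch both transient and late production.
5. For full-phosphate wells, program one volume of supernatant into four volumes of water, and treat sterile medium identically. Dilute further when readings fall outside the linear range. Retain low-phosphate cultures where dilution erases weak signals.
6. Give each plate a desferrioxamine B series in medium at the same dilution. Include water wells to verify that diluted medium reacts with CAS as water does.
7. Dispense reagent and wait for stable 630 nm readings. Have the software compute (blank − sample)/blank, interpolate the concentration, and multiply by the dilution factor.
8. Call hits from each isolate's maximum across blocks and days. Group similar values together, as the assay is only semiquantitative.

**Before retiring an isolate:** Pin it onto CAS agar. A halo despite negative wells, or poor growth in the blocks, means it should be tried in a further medium.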